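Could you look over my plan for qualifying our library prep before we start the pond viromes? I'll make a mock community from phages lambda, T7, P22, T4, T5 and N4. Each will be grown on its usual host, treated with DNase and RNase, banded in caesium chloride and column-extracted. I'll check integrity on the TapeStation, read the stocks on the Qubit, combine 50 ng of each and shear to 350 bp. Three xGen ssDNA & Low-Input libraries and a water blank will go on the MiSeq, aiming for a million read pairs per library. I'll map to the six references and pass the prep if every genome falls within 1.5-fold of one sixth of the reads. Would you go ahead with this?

Your expectation of one sixth each is sound, because equal masses should give equal read shares regardless of genome length. Nuclease treatment and banding make it unlikely that host nucleic acid will inflate the Qubit readings. T5's natural nicks will open when the kit denatures the DNA, but they are too sparse to matter much at 350 bp, and a million pairs makes counting noise negligible.

T4 is less straightforward, since its cytosines are hydroxymethylated and glucosylated. The polymerase may copy that template less efficiently, but the modifications could also alter dye response and the mass per base pair. A T4 share outside your window could therefore mean either library bias or a different input from the one you intended. I am unsure whether either effect would reach 1.5-fold. Three libraries from one pool would share any input error, and the TapeStation also relies on dye binding, so neither would settle it. The distinction matters because ponds are likely to contain phages with modified DNA.

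A pass has a limitation too. All six genomes are linear and double-stranded, so you would get the same result whether or not the workflow recovers small single-stranded circles well. Denaturation means you do exercise the single-stranded chemistry, but those circles must first be broken to provide ends, and they may shear differently.

I would go ahead, but first measure the six genomes in the unsheared pool by digital PCR, and use copies multiplied by genome length to set the expected shares for your 1.5-fold limit. A T4 shortfall against that figure would point to the prep. Record a pass as qualifying double-stranded phage DNA only, leaving the abundances of single-stranded viruses in the ponds as unvalidated.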